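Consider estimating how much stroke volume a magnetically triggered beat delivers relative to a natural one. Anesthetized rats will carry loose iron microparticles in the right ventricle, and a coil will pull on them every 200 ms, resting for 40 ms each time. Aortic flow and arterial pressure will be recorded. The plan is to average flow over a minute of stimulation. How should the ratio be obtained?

Triggered beats nearly vanish in rats at 5 Hz when gaps last only 40 ms, even though enough particles remain. If a fraction f of beats is triggered, mean stroke volume is f × triggered volume + (1 − f) × untriggered volume. With f near zero, the average describes natural beats.

The estimate therefore requires capture first. Square pulses with long, field-free gaps provide it, usually for just 4–20 seconds. Use 40 ms on and 160 ms fully off, accept washout, and divide the mean volume of beats synchronized on the pressure trace by the pre-stimulation mean.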